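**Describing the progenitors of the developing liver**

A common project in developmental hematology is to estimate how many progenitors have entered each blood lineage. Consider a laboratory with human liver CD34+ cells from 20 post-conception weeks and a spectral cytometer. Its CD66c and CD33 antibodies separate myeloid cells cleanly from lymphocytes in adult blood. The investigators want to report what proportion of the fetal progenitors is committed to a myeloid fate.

Counting the positive cells as committed can greatly inflate the answer. In second-trimester liver, CD66c and CD33 each extend across much of the CD34+ population, possibly a majority. Good separation in adult blood does not establish lineage specificity in these cells.

First locate each marker relative to the stem cell phenotype. Assign it a channel of its own, and co-stain for CD34, CD38, CD45RA, CD90 and CD49f after Fc blocking. Define positivity with fetal fluorescence-minus-one controls, because a threshold placed just above the dominant peak may hide most of the expression. Then display CD66c and CD33 on CD34+CD38−CD45RA− cells, donor by donor, paying particular attention to those carrying both CD90 and CD49f.

Report percentage, intensity and the fraction of phenotypic stem cells inside each positive gate. Unless that fraction is negligible, the marker is also unsuitable for depletion. Describe the results as expression, since commitment and engraftment can be established only by sorting and functional assays.

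The supporting evidence is limited and supplies no reference range. Doubtful staining should be checked by titration, review of the unmixing and a second clone.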